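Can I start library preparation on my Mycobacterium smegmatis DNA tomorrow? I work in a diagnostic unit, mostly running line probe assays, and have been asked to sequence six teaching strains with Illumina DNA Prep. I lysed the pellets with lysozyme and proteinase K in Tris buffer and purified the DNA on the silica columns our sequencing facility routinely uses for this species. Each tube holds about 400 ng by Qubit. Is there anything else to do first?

Yes, you can start. Extra checks matter when you borrow a diagnostic lysis reagent for sequencing, because each behaves differently. Alkaline GenoLyse can work on tuberculosis cultures after precipitation and bead clean-up, while Xpert buffer can leave a high DNA reading but no usable library. In that position you would screen by PCR and run a pilot.

Your pellets went through enzymatic lysis and your facility's usual columns, so no diagnostic buffer is involved. Set the input from your Qubit readings, follow the standard protocol, and check library concentration and size before pooling.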